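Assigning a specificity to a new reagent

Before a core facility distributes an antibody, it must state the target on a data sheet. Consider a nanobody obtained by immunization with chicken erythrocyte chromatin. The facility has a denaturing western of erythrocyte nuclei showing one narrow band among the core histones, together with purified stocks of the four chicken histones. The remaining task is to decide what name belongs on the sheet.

The test panel must contain natural pairs as well as individual proteins. Nanobodies often recognize folded surfaces, and histones that overlap in a gel probably regain some of these surfaces together after transfer. A panel of lone subunits can thus be entirely negative even though it includes both halves of the target.

Beside the nuclear sample, load each histone, equimolar H2A with H2B, equimolar H3 with H4, and all four. Hold each protein constant across lanes at roughly 0.5–1 µg, and reproduce the original electrophoresis and transfer. A positive single lane shows that one chain suffices. A positive pair whose members are negative indicates partner dependence.

Verify dependence in two ways. In an overlay, strips bearing one subunit are soaked in its partner or in buffer, washed and probed, and only the former should react. In an ELISA, assembled complexes should react while single subunits, shown to be present with conventional antibodies, should not.

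The sheet should then name the complex, without claiming that both chains are contacted, since one may simply fold the other. This behavior is documented for one nanobody, and its prevalence is unknown.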